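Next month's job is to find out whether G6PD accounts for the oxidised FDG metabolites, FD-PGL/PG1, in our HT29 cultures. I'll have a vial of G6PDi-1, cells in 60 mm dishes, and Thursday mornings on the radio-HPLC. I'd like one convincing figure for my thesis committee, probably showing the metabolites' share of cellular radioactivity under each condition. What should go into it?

The natural first move is to show inhibition in a lysate with glucose-6-phosphate, dose the dishes and look for a drop. But that assay can point the opposite way from FDG in living cells. HT29 cells given 50 µM G6PDi-1, or 100 µM DHEA, take up more tracer and hold a larger share as FD-PGL/PG1. If I demanded a drop, I might wrongly tell my committee that G6PD plays no part.

My main panel must therefore be genetic. On a Monday I'll transfect separate dishes with G6PD, H6PD and non-targeting siRNA pools at 12.5 nM. On Thursday, at 72 h, I'll label without drug and harvest sister dishes for immunoblots. I anticipate losing about two thirds of the share with G6PD silenced, and little with H6PD silenced.

Since labs report differing results, a second panel will show what G6PDi-1 does in my hands. I'll add it or vehicle along with FDG for one hour in 1 g/L glucose, then plot share and uptake per cell. The figure's claim about the enzyme will rest on the confirmed knockdowns.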